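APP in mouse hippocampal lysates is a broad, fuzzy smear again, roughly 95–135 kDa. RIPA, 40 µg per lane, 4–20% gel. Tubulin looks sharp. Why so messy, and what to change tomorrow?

Most of that spread is probably normal APP. Immature and mature glycosylated forms run across this range, along with some soluble APP and minor KPI isoforms, and a 4–20% gel squeezes them together. Sharp tubulin argues against a general sample or running problem.

Tomorrow, use a 7% Tris-glycine or 3–8% Tris-acetate gel and run until the 50 kDa marker is near the bottom. Load 10, 20 and 40 µg side by side, since APP is abundant in hippocampus and overloading merges its bands. Use fresh reducing agent, heat at 70 °C for 10 minutes, and take short exposures. Normalise to a total protein stain, as tubulin may run off.

Probe with a C-terminal antibody such as Y188, which excludes secreted APP. You should see a tighter immature band beneath a broader mature one. If lower loads sharpen things, overloading was contributing.

If it remains unresolved, treat an aliquot with PNGase F, neuraminidase and O-glycosidase, because PNGase F alone leaves APP's O-linked sugars. Tightening confirms glycosylation as the cause. For total APP, simply quantify the whole unsaturated region with a consistent box.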